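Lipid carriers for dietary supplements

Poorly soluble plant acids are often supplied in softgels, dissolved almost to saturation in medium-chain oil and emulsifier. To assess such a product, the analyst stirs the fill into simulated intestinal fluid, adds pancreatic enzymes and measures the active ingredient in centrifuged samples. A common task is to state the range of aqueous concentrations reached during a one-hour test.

It seems natural to expect the oil to release its contents steadily, giving a low start and a high finish. In fact, fine droplets survive benchtop centrifugation, so the undigested dispersion may give the highest reading. The lowest can follow within minutes of enzyme addition, as the ingredient enters dense oil and precipitate. Partial recovery can then conceal this fall from an endpoint assay.

To bracket the range, sample immediately before adding enzyme and about 5 minutes later. Stop lipase activity at once, centrifuge both samples alike and avoid the oil resting above the pellet. Assay unspun material as well, and calculate 100 × aqueous concentration / total concentration, allowing for enzyme and titrant volumes. The first result should be near 100% and the second well below it.

This behaviour is known from one acidic drug and its salts. For a plant compound, verify it by sampling during dispersion and at 5, 10, 15, 30 and 60 minutes. Surfactant-rich fills may show little decline, and long-chain oils or fed media may change the timing.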